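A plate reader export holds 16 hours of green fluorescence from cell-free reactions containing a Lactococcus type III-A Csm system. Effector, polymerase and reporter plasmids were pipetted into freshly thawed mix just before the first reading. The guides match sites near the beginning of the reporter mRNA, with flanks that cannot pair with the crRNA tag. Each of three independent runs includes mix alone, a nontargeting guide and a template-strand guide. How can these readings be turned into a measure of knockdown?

Each endpoint reading is background plus light from accumulated reporter. Call the background B and the unrepressed reporter signal S. Mix alone reads B, and the nontargeting reaction reads N = B + S. If targeting leaves a fraction r of normal output, that reaction reads T = B + rS. Subtracting B and dividing gives r = (T − B)/(N − B), so knockdown is 1 − r.

This fraction reflects activity only if the setup allows repression to show. When Csm is expressed for hours before its reporter arrives, r can sit near one even for a functional complex, although the same treatment helps Cascade. The mechanism is unknown. A late target may also conceal activity.

Here, all plasmids entered fresh mix together, and the targets are early. Neither concern applies, so the ordinary ratio is appropriate.

Compute r for each run and compare conditions by Welch's t-test, expecting the template-strand guide to give about one. A reproducibly lower value for a targeting guide demonstrates repression, although it cannot separate RNA cleavage from Cas10 DNA cleavage.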